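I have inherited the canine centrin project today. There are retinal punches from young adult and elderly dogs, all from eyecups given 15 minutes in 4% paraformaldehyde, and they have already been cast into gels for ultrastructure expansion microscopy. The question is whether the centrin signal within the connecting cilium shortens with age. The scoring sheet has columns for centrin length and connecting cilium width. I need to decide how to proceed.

The natural first move is to finish these gels and measure them. Before committing the antibody, I should consider whether the fixation suits the question. A quarter of an hour is too little for dog outer segments, whose membrane stacks probably need more stabilization to survive expansion. If I were scoring those, I would want new eyecups fixed for 3 hours at 4% and then 24 hours at 2%.

However, both columns on my sheet concern the connecting cilium. That structure holds up after a short fixation, so I will use the material I have.

I will give every gel the standard 90 minutes in SDS buffer at 95°C, expand it, and stain for centrin and acetylated tubulin. I will record expanded diameter over original diameter, which ought to be around 4.2, and scale each gel's measurements by its own value. After confirming that centrin sits within the axoneme, I will measure cilia with the ages concealed and summarize the values by dog. There is no need to request more eyes.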